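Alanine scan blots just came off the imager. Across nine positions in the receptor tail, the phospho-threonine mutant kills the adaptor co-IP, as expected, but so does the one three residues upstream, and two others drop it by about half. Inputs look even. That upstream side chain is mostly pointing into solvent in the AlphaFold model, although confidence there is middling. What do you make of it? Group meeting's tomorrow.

My best bet is that the upstream residue is needed to get the threonine phosphorylated. Position minus three is a classic recognition point for basophilic kinases such as PKA, PKC, Akt and CaMKII, so if yours is an arginine or lysine, that is the leading explanation. Both dead mutants would then be failing for the same reason.

The close second is that it contacts the adaptor directly, and it could do both. I wouldn't let AlphaFold argue you out of that. Receptor tails are often disordered until they bind, and side chain orientation at middling confidence means little, especially if the model lacks the adaptor or the phosphate. Less likely, the mutant is mislocalised and never meets the kinase or adaptor, which even inputs wouldn't reveal.

The quickest test is to immunoprecipitate wild type and both dead mutants and compare phosphorylation. Phos-tag with a phosphatase-treated control is useful here, because the upstream substitution could spoil a phosphospecific antibody's epitope. If the pattern is too complicated, use mass spectrometry. Then compare adaptor binding to synthetic wild-type and upstream alanine phosphopeptides, with an unphosphorylated control. Normal peptide binding with lost cellular phosphorylation means kinase recognition, whereas weak binding despite the phosphate supports a direct role. If both are normal, check surface expression. I'd skip a glutamate phosphomimetic, since these often fail to support phosphodependent binding.

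The two partial mutants could be secondary contacts or modest phosphorylation defects, but a twofold change in one co-IP is provisional until you have three independent repeats.

Tonight, quantify adaptor relative to receptor recovered in each IP from unsaturated exposures, check the upstream position for conservation, and run the tail through Scansite or the Kinase Library. For tomorrow, I'd say: "The interaction requires the threonine and the residue three upstream, with possible contributions from two others. Next I'll test whether the upstream residue controls phosphorylation, binding or both." That is a coherent result to present.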